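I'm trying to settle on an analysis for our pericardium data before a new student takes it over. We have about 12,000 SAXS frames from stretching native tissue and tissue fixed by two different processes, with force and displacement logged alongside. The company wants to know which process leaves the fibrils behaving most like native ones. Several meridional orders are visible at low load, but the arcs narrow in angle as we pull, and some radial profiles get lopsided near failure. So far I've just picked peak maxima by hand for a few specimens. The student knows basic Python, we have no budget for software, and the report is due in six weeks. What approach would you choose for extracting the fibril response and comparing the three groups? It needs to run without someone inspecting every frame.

I'd build a short Python pipeline that tracks D-period, peak width and fibril orientation, using the free packages pyFAI, fabio and lmfit. You need all three because pericardial fibrils rotate as well as stretch, and the lopsided peaks probably reflect uneven load sharing.

Calibrate with your beamline standard, mask, subtract background and regroup each frame by q and angle. Take a radial profile within about 10 degrees of the loading axis and use one strong, isolated order, usually the third or fifth. Subtract a local baseline and calculate the centroid, width and skewness in a window wide enough for the tails. The centroid handles asymmetry, whereas the maximum follows only the dominant population. D is 2π times the order divided by q, and fibril strain is its fractional change from each specimen's preload value. Get orientation spread from the same order's baseline-corrected intensity around the ring.

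If peaks are too weak for stable centroids, fit a split Gaussian and use its mean. Save two-peak fits for clearly resolved shoulders.

Automatically flag frames with low signal, sudden jumps or disagreement between two orders. Validate against your hand-picked symmetric peaks, then inspect about 50 random frames and a sample of the flagged ones. Check that exclusions aren't concentrated in one group.

For each specimen, extract starting D, the slope of fibril strain against tissue strain, the strain at which fibrils begin stretching, and the change in alignment. Compare starting D between groups first, since fixation may shift it, and fibrils that start shorter show more strain at the same final spacing. If the shift is appreciable beside the native fibrils' extension, plot stress against absolute D and compare endpoints in nanometres, with strain alongside.

Choose the slope, which such a shift barely affects, as your primary measure beforehand, over a common stress range. Report each process's difference from native with 95% confidence intervals, treating specimens as replicates and accounting for shared animals. A nonsignificant difference doesn't establish similarity, so agree with the company now what counts as close enough.

Allow two weeks to get one specimen per group working, including synchronisation with the force log, one for the batch, one for statistics and two for writing.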